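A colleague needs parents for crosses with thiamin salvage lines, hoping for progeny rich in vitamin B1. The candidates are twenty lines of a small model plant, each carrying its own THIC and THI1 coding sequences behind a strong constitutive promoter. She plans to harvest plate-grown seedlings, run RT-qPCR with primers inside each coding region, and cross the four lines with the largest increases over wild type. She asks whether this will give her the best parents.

A coding-region assay adds native and transgene transcripts together, and that sum need not rise in a productive line. Arabidopsis seedlings with 35S-driven THIC and THI1 can have near-normal totals for both while free thiamin increases more than tenfold. My bet is that the native copies get turned down. Thiamin pyrophosphate (TPP) does repress native THIC through a 3′ untranslated riboswitch that coding-sequence transgenes lack, though I couldn't tell you what lowers native THI1. Her ranking risks rejecting good parents, so I would revise it.

First, add a transgene-specific assay for each gene, for example with one primer in transcribed vector sequence. Confirm that wild type gives no signal, and retain expressing lines even when their totals look ordinary.

Second, as a first try, take RNA and metabolite samples from the same plates at one fixed hour. Scale totals to wild type and transgene signals to a weak confirmed overexpressor. These different scales cannot give the transgene's share. To look for a native decrease, assay an untranslated region missing from the construct and common to all splice variants.

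Third, measure free thiamin, thiamin monophosphate and TPP individually by LC-MS/MS, since expression does not guarantee yield. Start with a few lines to see whether totals track thiamin in her material. I'd begin by extracting 120 mg of seedlings at 74°C for 30 minutes. Incubate half with 10 U of acid phosphatase at 45°C and half with an equal volume of water at 4°C, both for 24 hours. Thiamin in the treated half is total B1, which should equal the molar sum of the untreated vitamers.

Finally, report free thiamin and total B1 separately. In Arabidopsis seedlings the total roughly triples at best, and falling TPP can cancel a thiamin gain. She should cross the four expressing lines with the most total B1.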